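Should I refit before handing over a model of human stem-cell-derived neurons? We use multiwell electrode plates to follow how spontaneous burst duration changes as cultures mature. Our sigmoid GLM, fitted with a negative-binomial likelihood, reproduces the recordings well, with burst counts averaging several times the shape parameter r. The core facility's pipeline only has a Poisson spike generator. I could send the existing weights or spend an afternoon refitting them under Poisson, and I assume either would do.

Either is likely to distort your bursts. Refitting should make them very sparse, as the new weights apparently cannot maintain high activity. Reusing the weights should leave them frequent but stretch them, because the stretches of zeros in negative-binomial output seem to be what shuts a saturated burst down.

Send the existing weights, and have the facility scale each mean by an independent gamma variate (shape r, scale 1/r) per channel and time step before Poisson sampling. This is exactly negative-binomial. These expectations have limited support, so measure burst length and rate with and without the multiplier.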